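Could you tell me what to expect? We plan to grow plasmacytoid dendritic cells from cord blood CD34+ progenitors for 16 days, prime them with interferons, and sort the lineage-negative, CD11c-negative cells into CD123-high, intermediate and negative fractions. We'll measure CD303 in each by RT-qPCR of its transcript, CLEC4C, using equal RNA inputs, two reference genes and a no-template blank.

Unequal fraction sizes might worry people, but your matched RNA inputs cover that.

Your plan does resemble one in which a detecting reagent is judged against its own absence, so that mere sticking passes for recognition. In these cultures, CD303 antibody can stick to CD123-intermediate cells, probably through CD64, despite a conventional Fc block and unseen by a fluorescence-minus-one control. That is why staining calls for human IgG plus a commercial blocker.

But the error needs bound antibody to generate the CD303 signal, and yours comes from amplified transcript. Antibody left over from sorting cannot supply that.

Run the assay as planned, normalising to your reference genes. Expect abundant CLEC4C in the CD123-high fraction, with the intermediate fraction close to the negative one.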